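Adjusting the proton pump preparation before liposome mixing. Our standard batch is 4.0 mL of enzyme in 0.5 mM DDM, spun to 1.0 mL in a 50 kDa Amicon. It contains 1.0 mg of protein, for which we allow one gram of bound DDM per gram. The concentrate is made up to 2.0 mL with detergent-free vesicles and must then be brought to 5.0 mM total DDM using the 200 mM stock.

1. Read the concentrator's label and note the membrane material as well as the cutoff. This choice matters most for free detergent, and comparing the cutoff with DDM's 70 kDa micelle will mislead you. Our regenerated cellulose unit holds back part of the DDM, whereas a 50 kDa polyethersulfone (PES) unit lets dilute DDM through.

2. Assign the concentration factor, cf, on a scale from zero (no accumulation) to one (nothing escapes). Use 0.6 for our unit or for 30 kDa PES, and zero for 50 kDa PES. Redetermine it if the buffer changes, because both the detergent and its starting concentration affect retention.

3. Work out free DDM from final = initial × [1 + cf × (n − 1)], with n the fold concentration. The standard batch gives 0.5 × 2.8 = 1.4 mM, or 1.4 µmol. Substituting 50 kDa PES would leave only 0.5 µmol.

4. Include bound DDM, since it travels with the enzyme whatever the membrane. Our 1.0 mg allowance is about 2.0 µmol, making 3.4 µmol altogether.

5. Add stock according to volume = (target × mixture volume − amount present) / (stock concentration − target). Here, (10 − 3.4) / 195 gives 0.034 mL, or 34 µL. The denominator allows for the volume of the stock itself.

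6. Validate the factor with an identical protein-free spin, because these values are thinly supported and laboratories differ. Measure feed, retentate and filtrate, and check that no DDM is unaccounted for. Then use cf = (final − initial) / [(n − 1) × initial].

7. Make those measurements by proton NMR against 1 mM DSS, comparing integrals per proton and allowing for dilution. Use the single-proton peak at 5.34 ppm, which is visible above roughly 0.2 mM and avoids the alkyl region where protein interferes.

8. Measure the enzyme sample itself whenever possible, and always if it is rich in protein or lipid or filtered unusually slowly. These conditions may raise retention above the buffer value.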